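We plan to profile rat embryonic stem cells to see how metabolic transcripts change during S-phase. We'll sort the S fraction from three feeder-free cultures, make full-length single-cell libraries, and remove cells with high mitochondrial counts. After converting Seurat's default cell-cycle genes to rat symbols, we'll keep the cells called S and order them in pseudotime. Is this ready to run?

I would pause at the last filter, where cells must prove their identity using indicators chosen in a different system. Wherever that is required, genuine members can miss the threshold and drop into the default class, which then looks like a positive identification.

Your indicators were chosen in human tumors, and Seurat defaults to G1 when both scores are negative. With S-phase mouse embryonic stem cells in 2i/LIF, scored alone, it calls over half G1, although scores centered on zero would suggest a quarter. Its scarce S calls are early S, while its G2/M calls are late S. Species or cell-type mismatch is probably responsible, and translating symbols corrects neither. For rat cells this is only a suspicion, but you might discard most of the sample and mistake the beginning of S-phase for the whole.

Remove that filter and run a pilot with G1 controls. Separate each cell's chromatin from its RNA on carboxylic acid magnetic beads, amplify the DNA, and sequence about four million reads to estimate the percentage replicated. G1 calls among cells that are 10–90% replicated would confirm the problem. Since progression markers carry over poorly between systems, don't substitute a mouse list. Fit rat expression against the measured percentage, and build your pseudotime from the genes that track it.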